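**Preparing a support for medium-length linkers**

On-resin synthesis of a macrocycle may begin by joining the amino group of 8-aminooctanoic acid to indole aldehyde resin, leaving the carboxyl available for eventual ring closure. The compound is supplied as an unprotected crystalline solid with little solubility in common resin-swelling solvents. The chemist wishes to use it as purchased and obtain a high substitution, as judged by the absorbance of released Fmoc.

Conventional reductive amination uses THF or dichloromethane with trimethyl orthoformate, which leaves this compound largely undissolved. Changing to 3:2 acetic acid/methanol cures the solubility, but keeping the orthoformate sacrifices most of the attainable substitution. Abundant 3 Å molecular sieves give approximately threefold more, even in this acidic medium.

The amino acid (20 equivalents) is dissolved in glacial acetic acid (7.5 mL) and added to resin (150 mg, about 0.12 mmol) and beaded sieves (5 g) in anhydrous methanol (5 mL). After 18 hours of horizontal shaking at 37 °C, the suspension is decanted from the sieves. NaBH3CN (30 equivalents) in anhydrous methanol (2.5 mL) is then added, and stirring continues for 18 hours at room temperature. Hydrogen and possible HCN require venting in a fume hood, and all liquids are cyanide waste.

The resin is washed free of dust with methanol, dried, and Fmoc-protected for assay. Because the advantage is sparsely documented and its cause unknown, each batch should be measured, and both dehydrating agents compared whenever the resin or solvent changes.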